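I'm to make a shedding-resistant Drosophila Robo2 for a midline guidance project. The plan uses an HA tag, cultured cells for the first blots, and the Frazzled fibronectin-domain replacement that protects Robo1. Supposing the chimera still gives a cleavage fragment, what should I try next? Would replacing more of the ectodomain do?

I'd be enlarging an already broad change aimed at one function. Since functions share structure, each extra piece risks another casualty. I'm reminded of the BRAF kinase mutation meant to prevent pairing, which also weakens some drugs' binding and so inflates pairing's apparent importance. A bigger Robo2 swap might stop cleavage but dislodge a partner, and I'd credit every guidance defect to shedding.

That's only a suspicion for Robo2, but the design already fails in Robo3. In cultured cells it leaves cleavage intact and removes detectable binding to RPTP69d, which boosts surface Robo3.

So next I'll identify Robo2's cut end by mass spectrometry and try short substitutions there. I'll screen for reduced cleavage alongside normal Slit binding and surface levels. If wild-type Robo2 binds and responds to RPTP69d, my variant must too.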